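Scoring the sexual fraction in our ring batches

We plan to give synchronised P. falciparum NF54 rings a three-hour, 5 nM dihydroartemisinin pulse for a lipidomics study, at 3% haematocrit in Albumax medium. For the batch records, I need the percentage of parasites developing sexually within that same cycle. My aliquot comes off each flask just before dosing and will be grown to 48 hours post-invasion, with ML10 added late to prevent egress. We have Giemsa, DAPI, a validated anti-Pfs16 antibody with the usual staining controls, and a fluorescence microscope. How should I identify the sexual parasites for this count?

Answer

The main question is what a sexual parasite will look like at your endpoint. By 48 hours after invasion, one developing sexually in that cycle is a stage I gametocyte, still rounded and with a single nucleus. Giemsa cannot reliably separate it from a lagging trophozoite. Pfs16 appears during that first cycle and should be readily detectable by then, while most asexual parasites will be multinucleate schizonts.

Dihydroartemisinin could complicate this by leaving stalled or dying forms with one nucleus, and by changing sexual conversion. Your aliquot leaves the flask before dosing, though, so it never experiences either effect. It describes the batch as it entered the experiment, which is what your records need.

ML10 is the other treatment to consider. It blocks the kinase required for egress, so adding it late lets schizonts mature while keeping each inside its red cell. That preserves your denominator, because schizonts neither vanish nor turn into numerous new rings. It should not prevent young gametocytes from displaying Pfs16. Some arrested schizonts may contain sexually committed merozoites, but their offspring would become gametocytes in the following cycle, so they properly count as asexual here. NF54 can also carry older gametocytes over from earlier cycles, but those would be at least two days further along and generally recognisable by their D-shaped or elongated outline.

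I would fix the 48-hour sample, stain with anti-Pfs16 and DAPI, and score rounded, Pfs16-positive parasites with a single nucleus as sexual. Divide by all parasites of that generation in the same fields, counting each schizont once, and multiply by 100. Choose fields in the DAPI channel as you normally would; around a thousand parasites gives a serviceable figure if conversion is a few percent. Enter it as the pretreatment percentage of stage I gametocytes at 48 hours. I am confident that this standard stain, with the controls you already have, answers your question without another marker or a longer culture.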